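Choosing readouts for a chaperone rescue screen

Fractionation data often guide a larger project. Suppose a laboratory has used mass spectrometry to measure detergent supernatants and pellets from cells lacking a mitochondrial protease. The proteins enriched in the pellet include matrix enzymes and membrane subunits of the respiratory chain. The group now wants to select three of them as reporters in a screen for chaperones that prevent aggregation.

Before ranking reporters, repeat the fractionation with half of each detergent lysate sonicated on ice ahead of centrifugation. Membrane subunits may top the original list because they sediment in easily disrupted material, and a screen built on them could reward improved extraction. Resistant matrix aggregates remain insoluble either way.

Calculate pellet/(pellet + supernatant) for both halves, confirming that a known aggregate persists and unaffected proteins dissolve. Choose reporters whose excess over control cells survives sonication. List the released candidates separately, since they may include weak assemblies.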